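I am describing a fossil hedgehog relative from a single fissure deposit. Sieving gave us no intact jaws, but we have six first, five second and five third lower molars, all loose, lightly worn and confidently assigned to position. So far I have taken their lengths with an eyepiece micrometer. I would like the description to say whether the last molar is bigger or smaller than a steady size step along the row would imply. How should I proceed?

Put the teeth back under the microscope and add their maximum widths, repeating each reading. A steady step is the inhibitory cascade prediction, M3 = 2M2 − M1, and the direction of a departure can depend on what you call size. A slender last molar may be longer than predicted while covering less area than predicted. Neither measure has been shown to be superior.

Multiply length by width for every tooth, and average by position. Work out D = (M3 − 2M2 + M1)/M1 from the mean lengths and again from the mean areas of those same teeth. Resample within positions for 95% intervals, which will be rough with so few specimens.

Give each measure its own sentence in the description. Use an unqualified "bigger" or "smaller" only when both intervals lie on the same side of zero. Failing that, describe how width changes along the row.

Skip variance tests, because composite rows usually inflate variance. About five teeth per position can approximate mean ratios, though both that guideline and the reversal rest on thin evidence.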